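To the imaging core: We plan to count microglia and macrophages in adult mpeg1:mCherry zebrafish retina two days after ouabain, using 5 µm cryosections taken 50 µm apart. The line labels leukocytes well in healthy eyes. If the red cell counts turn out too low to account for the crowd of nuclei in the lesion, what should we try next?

Double counting is the usual worry with serial sections, but yours are too far apart to share a nucleus. Our concern is that a label proven in resting cells is being used on provoked ones, which may stop displaying it and vanish from their category. Blood analysers make this mistake with isolated neutrophils: handling releases the enzyme used to recognise them, so some are logged as monocytes.

Your lesion is the provocation, and a low count could wrongly suggest weak recruitment. At 24–72 hours, many apparent macrophages lack mpeg1:mCherry, possibly because newcomers are slow to express it or activated cells turn it down. Amplifying mCherry with an antibody is an untested remedy.

Instead, apply rabbit anti-zebrafish L-plastin overnight, followed by a far-red secondary and DAPI. Count all intact nuclei surrounded by L-plastin, whatever their mCherry signal. Because other leukocytes stain too, check adjacent sections with Mpx for neutrophils and H&E for macrophage morphology. If neutrophils prove common, subtract them or report total leukocytes.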